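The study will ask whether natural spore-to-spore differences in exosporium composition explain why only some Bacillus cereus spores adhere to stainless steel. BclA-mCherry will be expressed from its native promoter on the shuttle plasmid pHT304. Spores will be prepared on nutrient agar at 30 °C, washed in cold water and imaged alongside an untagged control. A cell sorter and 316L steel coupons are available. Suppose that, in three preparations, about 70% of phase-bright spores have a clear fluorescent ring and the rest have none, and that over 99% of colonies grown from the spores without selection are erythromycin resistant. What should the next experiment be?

Sorting ringed from dark spores and comparing their adhesion would address the question only if the two classes reflect a difference that exists in unmodified spores. Immaturity is an unlikely explanation, since only phase-bright spores were scored, and the untagged control should expose any autofluorescence. Agreement across three preparations makes a handling accident improbable, although a construct artefact would be equally reproducible.

Simple plasmid loss is also largely excluded, because over 99% of the spores that formed colonies carried resistance, against 30% lacking a ring. That test has a limit, however. It reports the plasmid inherited by the forespore, whereas BclA is made in the mother cell, which subsequently lyses. The larger mother cell is unlikely to lack the plasmid often, but pHT304 has only a few copies, and their number can vary between cells without affecting resistance.

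What remains is the relationship between the ring and the native protein. The fusion is an additional, plasmid-borne version of BclA that presumably competes with the chromosomal product for attachment sites. A dark spore could have a complete coat of ordinary BclA and merely have incorporated little fusion, or carry fusion whose mCherry was cleaved or failed to mature. Alternatively, it could truly lack BclA or have shed its exosporium. Fluorescence alone cannot separate these cases. Moreover, mCherry sits on the outermost fibres that contact the steel, so ringed spores might adhere differently because of the tag itself. A clean result from the coupons could then be entirely created by the reporter.

The next experiment should be anti-BclA immunofluorescence on the untagged and tagged preparations side by side, with a bclA deletion strain to confirm antibody specificity. A comparable negative fraction among untagged spores, together with absent staining on the ringless ones, would support natural variation and justify sorting for adhesion. Uniform staining would identify the split as a reporter effect. That outcome seems somewhat more likely, and is certainly plausible enough to postpone the coupon work.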